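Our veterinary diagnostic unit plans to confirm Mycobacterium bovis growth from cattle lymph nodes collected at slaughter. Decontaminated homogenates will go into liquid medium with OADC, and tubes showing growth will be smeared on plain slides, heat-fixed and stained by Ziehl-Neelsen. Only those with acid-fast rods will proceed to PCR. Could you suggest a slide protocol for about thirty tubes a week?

Plan on UV-C as well as heat. With heat only, expect sparse smears and a sizable share of positive tubes never reaching PCR. UV-C makes the albumin in OADC broth into a film that endures staining and probably anchors the rods.

Working under your normal containment, dry a drop over a 1 cm circle and heat it at 65°C for 2 hours. Then irradiate the bare smear, facing the lamp. Start with about 2.1 J/cm² in a crosslinker, meaning 10 minutes at about 3.5 mW/cm², or a minimum of 4 hours under the cabinet's germicidal tube. Stain as usual, and continue to treat the slides as infectious.

Confirm the gain with your cattle cultures and your lamp by counting 100 fields on duplicate positive smears, one exposed and one under paper. Should both wash clean, check the dose and albumin. Add a slide of uninoculated medium to pick up artifacts or carryover, and expect haze and some extra debris.

Use those counts to set the exposure, then select tubes for PCR from the UV-treated slides.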